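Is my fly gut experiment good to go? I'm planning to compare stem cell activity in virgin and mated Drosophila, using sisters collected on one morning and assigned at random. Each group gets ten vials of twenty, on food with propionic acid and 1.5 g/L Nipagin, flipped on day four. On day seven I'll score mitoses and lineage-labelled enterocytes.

Best answer: People will ask about age and genetic background, but randomising sisters of the same age covers both.

What randomising can't balance is anything that the treatment does to the vial afterwards. If those later changes leave the controls in harsher conditions, and your assay responds to hardship, you lose your resting baseline.

Your mated flies will produce larvae that plough the food, probably holding microbes in check. Your virgins won't, and their food can become slimy even with both preservatives. Microbial stress can multiply gut mitoses severalfold, so virgins could catch up with their mated sisters and hand you a false negative.

Add a slime check before you commit. Set up virgins at twenty per vial, at your temperature and flip interval, and look every day for a glistening or mucous coat. If it shows up, double Nipagin to 3 g/L in both groups and keep the solvent equal. That figure comes from practical experience, so confirm that the coat stays away and that survival and laying hold up. Flip both groups every one or two days, note each surface, and commit beforehand to dropping slimy vials and reporting how many each group lost.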